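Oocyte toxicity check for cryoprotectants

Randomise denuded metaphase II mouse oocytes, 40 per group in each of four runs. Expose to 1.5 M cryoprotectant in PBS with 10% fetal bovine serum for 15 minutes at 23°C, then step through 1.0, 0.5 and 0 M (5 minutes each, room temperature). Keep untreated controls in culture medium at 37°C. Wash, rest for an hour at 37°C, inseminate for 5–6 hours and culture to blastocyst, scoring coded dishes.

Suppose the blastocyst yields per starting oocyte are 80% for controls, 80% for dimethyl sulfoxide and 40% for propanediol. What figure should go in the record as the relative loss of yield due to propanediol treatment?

Let's start with what separates the propanediol oocytes from the untreated controls. Besides meeting propanediol, they spend about 30 minutes at room temperature, sit in PBS with serum and go through several transfers. Cooling can disturb the metaphase II spindle, so we could be charging propanediol for damage done by the handling. The controls stay at 37°C, so that effect would not cancel in the comparison.

How large would it need to be? To explain the whole result, handling alone would have to halve the yield. But the dimethyl sulfoxide group goes through the same cooling, buffer and transfers and reaches 80%, exactly matching the controls. For handling to be seriously harmful, dimethyl sulfoxide would have to protect against virtually all of that harm while causing none of its own. Cryoprotectants can stabilise microtubules, so some protection is conceivable, but the simpler reading is that this mild cooling costs little, especially as mouse oocytes can repair their spindles during the hour at 37°C. A room-temperature sham would test this directly, though we don't need one to record this result.

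We should also ask whether the denominators match. If we counted only surviving or fertilised oocytes, we could hide early losses in one group. Here every yield is per starting oocyte, so lysis, failed fertilisation and later arrest all count in the same way. The figure captures the whole cost of adding and removing propanediol, without telling us at which stage it arises.

So we take (80 − 40) / 80 and record a 50% relative loss of blastocyst yield due to propanediol treatment, at 1.5 M for 15 minutes at 23°C with stepwise dilution. That corresponds to an absolute fall of 40 percentage points, and we get the same figure against either the untreated or the dimethyl sulfoxide group.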